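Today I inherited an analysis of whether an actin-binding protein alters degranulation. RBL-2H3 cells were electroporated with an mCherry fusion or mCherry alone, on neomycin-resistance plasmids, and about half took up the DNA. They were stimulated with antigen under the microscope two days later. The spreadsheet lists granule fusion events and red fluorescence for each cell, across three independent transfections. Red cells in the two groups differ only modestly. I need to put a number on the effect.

A hasty estimate that doubled the difference to allow for untransfected cells would overstate the effect. Dilution arises when expressing and nonexpressing cells feed one whole-well signal, and that is when G418 between hours 24 and 48 is useful. Here, each cell has its own fusion count and fluorescence value, so the negatives never enter my comparison. I need neither selection nor a correction. I will apply one red threshold to both groups, compare events per positive cell within each transfection, and report the average difference with its uncertainty across transfections.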